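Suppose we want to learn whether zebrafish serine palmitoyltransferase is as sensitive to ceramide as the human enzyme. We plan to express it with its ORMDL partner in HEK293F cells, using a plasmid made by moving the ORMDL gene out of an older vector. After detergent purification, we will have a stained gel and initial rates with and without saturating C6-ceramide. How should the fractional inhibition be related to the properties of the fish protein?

A measured rate sums over every form of the enzyme in the tube, so begin with what the plasmid makes.

In human ORMDL3 expressed from pCAG in HEK293F cells, one 14-nucleotide cloning remnant before the start codon yields mostly protein that appears shortened at the N-terminus. It still assembles with the enzyme, but the purified complex is about twice as active and ignores ceramide. For the fish protein, this is a possibility to check.

Let a fraction f of active sites have a shortened, unresponsive partner, and assume that sites act independently. Give normal sites a rate of 1 and fractional inhibition i, and give the others a rate r.

Without ceramide, the rate is (1 − f) + rf. Adding ceramide removes only i(1 − f). Therefore:

Observed inhibition = i(1 − f) / [(1 − f) + rf].

If r is 2 and half the sites are affected, only a third of the true inhibition appears. As f approaches 1, regulation seems to vanish. Replicates cannot separate a small i from a large f, and sequencing the coding region misses the remnant. The practical solution is to remove the avoidable source of f.

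1. Read the plasmid sequence just upstream of the start codon.
2. If inherited bases are present, reclone through a restriction site that excludes them all. Keep the native second residue, since changing human asparagine 2 to alanine nearly abolishes inhibition.
3. Run old and new products beside a deliberate N-terminal truncation, on a gel that separates the new product from the truncation.
4. Assay with and without ceramide, because gels can miss single-residue changes.
5. If a lower band persists, identify its N-terminus by mass spectrometry.

In the human case, internal initiation is the likely cause and proteolysis remains possible, but recloning works either way. These steps test only whether it helps here. Keep the old plasmid if both versions give one full-length band and matching regulation. If recloning removes a lower band or restores inhibition, use the new plasmid for the species comparison.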